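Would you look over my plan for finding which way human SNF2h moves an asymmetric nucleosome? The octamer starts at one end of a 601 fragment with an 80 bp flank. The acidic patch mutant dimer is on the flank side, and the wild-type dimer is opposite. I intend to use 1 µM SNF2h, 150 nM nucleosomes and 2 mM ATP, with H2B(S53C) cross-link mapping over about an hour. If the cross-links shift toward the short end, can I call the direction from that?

Yes, that design answers your question. A short course can mislead when the only intact patch is on the side with flanking DNA. Those nucleosomes can pass through a centered state, and with limiting ACF the onward movement can take overnight to days to appear. Your flank side carries the defective patch, and your SNF2h is in excess. Under those conditions it moves the octamer directly off the near end, so an ordinary mapped course establishes direction.

1. Use end-labeled DNA, and note which strand and end carry each label. Work out beforehand whether movement toward the short end will lengthen or shorten each labeled cleavage fragment.

2. Attach the photo-cross-linker to H2B(S53C) by your standard procedure, protecting the material from light. Map an untreated aliquot to fix the starting position.

3. Start the reaction with ATP at the concentrations you propose. Samples at 0, 1, 4, 16 and 60 minutes would be a reasonable spread. Stop and irradiate each in the same way.

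4. Run a no-ATP sample and wild-type nucleosomes for the same hour. The first should keep its starting pattern, and the second shows what movement onto the flank looks like.

5. Cleave the DNA at the cross-links and resolve the fragments on a denaturing gel beside a sequencing ladder.

6. Convert fragment lengths to positions, and subtract the starting position to get the displacement. Base the call on new bands as well as loss of old ones, because a contact can vanish once that part of the octamer has run past the DNA end. Native-gel mobility alone would not tell you which end was involved.

If new cross-links appear toward the short end only with ATP, report that SNF2h moves the octamer off the near end, and keep your one-hour schedule.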